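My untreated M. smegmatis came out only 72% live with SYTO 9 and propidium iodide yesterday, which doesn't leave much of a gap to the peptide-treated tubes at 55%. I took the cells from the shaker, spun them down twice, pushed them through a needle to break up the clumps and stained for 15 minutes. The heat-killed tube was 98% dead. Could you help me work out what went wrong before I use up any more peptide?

My best bet is that the preparation damaged the cells, since two spins followed by needle shearing can let PI in. Next comes culture age, as dense or stationary cultures carry more dead cells and clumps. The third possibility is scoring, because one dead cell can make a whole clump PI positive, and SYTO 9 can spill into the red channel.

You can separate these in an afternoon without peptide. Grow a culture to OD 0.4 to 0.6 with 0.05% Tween 80, then split it into untouched, spun only, needled only and fully processed samples. Dilute equally into saline with Tween and stain for 15 minutes, including heat-killed and single-dye controls.

If untouched cells read around 90% or better, drop the offending step. Let clumps settle for ten minutes and take the upper suspension, and if you must wash, spin once at 3,000 g for five minutes.

If everything reads low, check compensation and look under a microscope for red cells within clumps. Then try half and a quarter of your PI concentration, keeping the lowest that still identifies the killed control. Growing mycobacteria sometimes admit PI, so switch to colony counts if the background persists.

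Return to the peptide after two good baselines, and plate those tubes too, since handling may have exaggerated yesterday's effect.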